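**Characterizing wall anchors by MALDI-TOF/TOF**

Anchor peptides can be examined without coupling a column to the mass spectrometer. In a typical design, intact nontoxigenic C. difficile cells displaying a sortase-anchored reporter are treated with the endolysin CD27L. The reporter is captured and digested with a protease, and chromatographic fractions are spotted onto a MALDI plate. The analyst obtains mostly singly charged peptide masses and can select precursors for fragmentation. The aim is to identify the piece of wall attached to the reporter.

The usual approach treats CD27L as an amidase and starts every candidate stem at L-Ala, but an annotation may not predict what whole cells release. These anchors can begin at D-Glu, making predictions 71.037 Da too heavy per stem. Worse, a trimmed tetrapeptide has the formula of an untrimmed tripeptide, so the wrong candidate can match on any instrument.

Begin by listing stems with and without position 1, including dimers trimmed on either or both stems. Calculate the protonated reporter peptide through the sorting-motif threonine. Add 71.0371 Da per Ala, 129.0426 per Glu, 172.0848 per meso-diaminopimelate (mDAP) and 57.0215 per Gly. Give these candidates priority.

| Stem | Added mass (Da) |
|---|---|
| Positions 2–4, ending in D-Ala | 372.164 |
| Positions 2–3 | 301.127 |
| Positions 2–4, ending in Gly | 358.149 |
| Dimer of the first two | 673.292 |

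Next, fragment each match, since this step decides the order. Glu is N-terminal if it leaves as 129.043 Da while Ala remains, giving y ions shifted by 243.122 Da. Loss of 89.048 Da marks C-terminal Ala. An untrimmed tripeptide should lose 71.037 and 200.080 Da instead. Accept an order only when several ions agree and cannot arise from the reporter's residues.

Then examine the linkages. Threonine-containing y ions bearing 172.085 Da show attachment through mDAP. Loss of the dimer's sole alanine from a C terminus supports a 3→3 cross-link.

Finally, inspect the same and neighboring spots. Alanine-free stems support trimming, while an easily shed excess of about 18 Da may be adducted water.

Without usable fragments, provisionally assign the 372.164 Da stem with D-Glu first and D-Ala last. Stereochemistry always comes from known wall chemistry. This preference rests on narrow evidence, so retain L-Ala and sugar-bearing candidates for other preparations. Digesting purified, enzyme-free walls would test whether CD27L or a cellular hydrolase makes the cut.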